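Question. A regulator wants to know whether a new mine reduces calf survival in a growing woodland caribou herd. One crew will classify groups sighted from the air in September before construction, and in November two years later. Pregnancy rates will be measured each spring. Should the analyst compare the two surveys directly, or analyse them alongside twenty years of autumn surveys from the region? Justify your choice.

Model answer. A change in births could be confused with a change in survival, but the pregnancy data allow for that. The greater weakness is that the samples consist of whatever is found, under conditions that differ along with the treatment. If each condition exposes a different part of the material, the contrast between parts is added to the treatment effect and may cancel it. Thus two detergents tested on lengthwise strips of pig intestine can swap ranks, because one receives smooth tissue and the other wrinkled tissue, on which cells fare worse.

Here the mine is the treatment, and the animals visible in each month are the strips. If November favours mothers, real harm could vanish. The regulator might even be reassured that the ratio held up after two extra months of mortality.

The analyst should use the archive. Observed ratios can rise during autumn while calves die, possibly because cows with calves return to conspicuous groups later. Growing herds may gain about ten calves per 100 cows a month, although that figure is observational and from one region. Estimate the local daily slope, allowing for year and herd and separating growth from decline. Subtract slope × delay from the November ratio, repeat at both confidence limits, and include sampling error before dividing by pregnancy rates. If the range includes an important decline, report that harm has not been excluded.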